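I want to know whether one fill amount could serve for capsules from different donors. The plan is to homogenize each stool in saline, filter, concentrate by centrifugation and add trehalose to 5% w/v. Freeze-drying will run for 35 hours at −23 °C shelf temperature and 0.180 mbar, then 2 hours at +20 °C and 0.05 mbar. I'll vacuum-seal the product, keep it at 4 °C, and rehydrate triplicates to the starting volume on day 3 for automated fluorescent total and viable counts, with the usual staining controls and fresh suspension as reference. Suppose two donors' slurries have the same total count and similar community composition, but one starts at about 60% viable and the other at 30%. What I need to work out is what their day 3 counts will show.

Each day 3 viable count is the starting viable count multiplied by the fraction surviving processing. To erase the initial gap, live cells from the 30% donor would have to survive twice as well as those from the 60% donor.

Handling could be selective. Homogenization introduces oxygen, filtration removes particle-bound bacteria, and centrifugation loses cells that pellet poorly. With similar communities treated identically, however, these losses should be broadly proportional.

The saline also does more than suspend cells. It concentrates during freezing, stresses membranes and lowers the temperature at which the trehalose matrix collapses. Together with the short final drying step, this could leave a moist cake and reduce survival. Against that, trehalose protects membranes, stool solids support the cake, and three days sealed at 4 °C allows little deterioration. Trehalose can also feed bacteria, but there is little opportunity for growth if freezing and counting are prompt. None of these effects is likely to favour one donor twofold.

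Finally, drying and rehydration can alter staining by making live cells temporarily leaky or fragmenting dead ones. Loss of dead cells would raise the viable percentage without raising viable cells per millilitre. Most dead bacteria retain their walls and DNA and remain countable, so this should be a modest effect.

The day 3 total counts should therefore be similar between donors and near their fresh values, less handling losses, while viable counts should still differ about twofold. If 80% of live cells survived, purely as an illustration, the products would read about 48% and 24% viable. One fill amount would deliver similar total cells, provided powder yields are similar, but about half the viable dose from the poorer donor. For equal viable doses, the fill should be set from each batch's viable count per gram of powder, with roughly twice as much needed from that donor.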